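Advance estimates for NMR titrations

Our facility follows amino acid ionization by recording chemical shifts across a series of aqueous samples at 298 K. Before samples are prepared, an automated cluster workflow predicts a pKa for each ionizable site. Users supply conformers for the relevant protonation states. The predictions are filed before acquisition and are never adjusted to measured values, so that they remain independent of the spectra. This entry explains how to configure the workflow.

1. Prepare every state in solution. Optimize its lowest conformer with IEF-PCM/6-31+G* and save the thermal corrections. Zwitterions may not survive optimization in the gas phase.

2. Switch to compensated D-PCM for the energies. Set the Gaussian 09 template to `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)`, with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` as additional PCM input. This is the central choice. Some solute charge lies outside the cavity, and this setting corrects for it explicitly. Staying with IEF-PCM and UAKS tends to leave predictions high and adds roughly half a unit to one unit of error.

3. Reject logs that do not show compensation. Without it, the reason for choosing D-PCM is gone. Require the cavitation, dispersion and repulsion terms as well, since they belong in the solution energy.

4. Lock the cavity and basis. Other radii or surfaces can displace results by many units, while extra polarization functions generally raise the values and worsen them.

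5. Send water and hydronium through the same workflow. The model's effective proton solvation energy differs from experiment by several kcal/mol, so inserting tabulated values can undo cancellation.

6. Convert each site's result. For HA + H2O → A⁻ + H3O⁺, include thermal corrections and apply pKa = ΔG/1.364 − 1.74. Use kcal/mol and 1 M for every species, because the final term already accounts for the concentration of water.

7. Validate each installation. Water autoionization should yield about 15–16 from pKw = ΔG/1.364 − 3.48. Follow this with known amino acids, sorting signed errors by group to distinguish offset from scatter. Local checks matter because the settings have little independent validation.

8. Plan generous titration ranges. Typical errors approach three units for side chains and are one to two for backbone sites. Extend the range downward for tyrosine and arginine side chains, which tend to be overpredicted. For other compound classes, compare solvent variants on known analogues before using this template.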